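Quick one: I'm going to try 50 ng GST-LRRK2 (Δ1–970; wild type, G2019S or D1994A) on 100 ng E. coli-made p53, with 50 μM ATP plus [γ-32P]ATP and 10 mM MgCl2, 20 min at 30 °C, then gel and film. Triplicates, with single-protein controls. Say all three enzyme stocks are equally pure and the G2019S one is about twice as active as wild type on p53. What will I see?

LRRK2 transfers the labelled γ-phosphate both to itself and to its substrate, and the film shows only proteins that have picked up that label. The Δ1–970 construct retains the ROC, COR and kinase domains. G2019S increases activity, while D1994A disables the catalytic aspartate.

Could truncation or the GST tag change substrate choice? That would bear on extending the result to full-length LRRK2 in cells, but all three enzymes share the construct, and your premise is that it acts on p53, so it doesn't change this film.

With wild type, you'll see a p53 band near 53 kDa and an autophosphorylation band at roughly 200 kDa. With G2019S, the p53 band will be about twice as strong, provided the exposure isn't saturated, and the upper band will probably be darker too. D1994A should give essentially no signal at either position. The p53-only lane will be blank, and the active enzymes alone will show the upper band without the p53 band.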